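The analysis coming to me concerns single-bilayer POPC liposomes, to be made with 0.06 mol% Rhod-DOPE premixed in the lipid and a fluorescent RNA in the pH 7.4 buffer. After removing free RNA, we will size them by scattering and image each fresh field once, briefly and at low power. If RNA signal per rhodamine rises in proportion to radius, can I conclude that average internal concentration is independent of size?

Most people would ask about bleaching, but one brief, weak exposure leaves little opportunity for it. I am more interested in our using a tagged molecule to represent the membrane, since an attachment can lead its carrier to new partners. An antibody bearing a short antigen peptide can, for example, bind cells that lack its receptor.

In MC3 nanoparticles, premixed Rhod-DOPE reports volume where labelled PEG-lipid reports area, so cargo per rhodamine stays nearly constant. Probably the anionic dye is swept into the core with cationic lipid during acidic mixing.

That needs a lipid-filled interior. These liposomes enclose only aqueous solution, and the bilayer is the dye's only home. Rhodamine therefore measures area, and a ratio proportional to radius means that RNA content is proportional to volume. I'll normalize as usual and, given that result, report the same average concentration across sizes.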